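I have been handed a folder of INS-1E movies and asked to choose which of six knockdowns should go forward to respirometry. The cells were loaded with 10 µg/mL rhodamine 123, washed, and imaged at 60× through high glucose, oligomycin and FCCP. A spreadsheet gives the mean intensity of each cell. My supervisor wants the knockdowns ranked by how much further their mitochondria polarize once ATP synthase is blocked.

My ranking depends on the oligomycin drop really being a voltage change. At this loading, that assumes quenching holds mitochondrial light constant while the cytosol loses dye. But oligomycin can dim mitochondria, and they outshine the cytosol at least tenfold. I could end up ranking dimming, with excellent reproducibility. Normalizing to FCCP would not rescue me.

I need a cytosolic signal, and nuclear dye gives me one. I will high-pass filter each movie to isolate mitochondria, make a maximum projection over time, and draw nuclear regions they never enter. Then I will measure those regions in the unfiltered, background-subtracted frames, divide by baseline, and check that FCCP raises them.

Beside each nuclear trace I will plot the filtered mitochondrial and whole-cell signals. If those two fall while the nucleus stays flat, that knockdown gets no credit for hyperpolarizing.

Even then I only have a shortlist, because nuclear traces are semiquantitative and knockdowns may change mitochondrial content or starting potential. A firm ranking will need calibrated, nonquenching TMRM.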